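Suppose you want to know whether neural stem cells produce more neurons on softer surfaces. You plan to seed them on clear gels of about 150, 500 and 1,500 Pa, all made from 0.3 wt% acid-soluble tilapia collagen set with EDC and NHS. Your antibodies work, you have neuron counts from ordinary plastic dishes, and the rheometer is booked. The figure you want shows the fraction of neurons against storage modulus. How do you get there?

A hurried version of that figure could show no effect simply because the gels never covered the intended stiffnesses. Borrow the familiar NHS:EDC ratio of 0.5, and modulus no longer follows dose in an orderly way. Choose 10 mM EDC for the soft condition, and your cells may not have a stable gel under them.

So fix the molar ratio at one NHS to ten EDC. Stiffness then climbs steadily before leveling off. For your three surfaces, use final EDC concentrations of 22, 37 and 100 mM, with 2.2, 3.7 and 10 mM NHS. Combine these on ice with collagen at pH 3, at constant salt. Add no neutralizing buffer, or you invite fibrils that change both clarity and texture. Let the gels set overnight at 25 °C, then give them six PBS washes of 40 minutes each.

The middle recipe is an interpolation, and collagen lots differ, so plot your own moduli measured at 37 °C. Coat every gel identically with vitronectin, seed on top, and only then start counting neurons.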